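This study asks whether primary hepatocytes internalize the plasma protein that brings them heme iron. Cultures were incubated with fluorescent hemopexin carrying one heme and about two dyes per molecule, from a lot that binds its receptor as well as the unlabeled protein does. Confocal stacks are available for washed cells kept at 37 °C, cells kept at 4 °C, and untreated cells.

Intracellular fluorescence will be the primary outcome. A functional rescue assay would be needed if the carrier bore very little label per iron atom, as ferritin-GFP does, or if labeling might prevent binding. Here, two dyes divided by one iron atom gives 2:1, and binding is preserved, so direct imaging is appropriate.

We will outline cell interiors, subtract the untreated background, and compare warm with cold cultures, treating each cell preparation as one replicate. Excess internal signal at 37 °C will be interpreted as hemopexin internalization.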